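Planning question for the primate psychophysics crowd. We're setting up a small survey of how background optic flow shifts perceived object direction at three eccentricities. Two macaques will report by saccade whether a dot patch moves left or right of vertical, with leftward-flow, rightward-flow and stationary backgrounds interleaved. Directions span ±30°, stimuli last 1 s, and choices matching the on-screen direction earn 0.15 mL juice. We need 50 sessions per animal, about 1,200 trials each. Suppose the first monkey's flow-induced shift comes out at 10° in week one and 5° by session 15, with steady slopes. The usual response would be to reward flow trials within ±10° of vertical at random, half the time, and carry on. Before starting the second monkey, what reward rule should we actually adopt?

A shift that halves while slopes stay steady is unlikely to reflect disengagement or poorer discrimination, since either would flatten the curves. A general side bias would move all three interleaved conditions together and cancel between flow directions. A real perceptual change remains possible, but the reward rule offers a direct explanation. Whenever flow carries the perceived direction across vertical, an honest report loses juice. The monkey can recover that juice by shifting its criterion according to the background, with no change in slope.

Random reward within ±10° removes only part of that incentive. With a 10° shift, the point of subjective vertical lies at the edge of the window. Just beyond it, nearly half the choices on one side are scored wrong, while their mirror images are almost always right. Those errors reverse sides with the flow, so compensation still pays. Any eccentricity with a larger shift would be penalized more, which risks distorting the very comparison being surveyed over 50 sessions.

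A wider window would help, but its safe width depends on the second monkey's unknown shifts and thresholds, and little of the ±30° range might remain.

What is needed is a rule under which careful reports earn juice but moving the criterion earns nothing extra. Compensation pays because the reward boundary and subjective vertical are in different places. If they coincide, with directions spread evenly around them, errors fall equally on both sides and any criterion shift loses reward. A fixed guess at that point would teach the monkey the guess, so the boundary has to follow its own choices. It must not follow a mere target preference, which the stationary trials can identify.

The second monkey should first reach unbiased performance on stationary backgrounds. From its first flow session, fit all conditions together, with one shared decision bias and a perceptual shift for each flow direction and eccentricity, fixed at zero without flow. Update after each trial, center the directions on each estimated shift, and reward choices relative to that shift alone. Since a few trials give a noisy fit, start from the first monkey's earliest values with generous uncertainty, then use the new animal's previous sessions.

This removes the payoff provided the fit settles faster than the animal learns to compensate. That is an assumption, so test it on simulated learners beforehand, and watch for shifts shrinking across sessions.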